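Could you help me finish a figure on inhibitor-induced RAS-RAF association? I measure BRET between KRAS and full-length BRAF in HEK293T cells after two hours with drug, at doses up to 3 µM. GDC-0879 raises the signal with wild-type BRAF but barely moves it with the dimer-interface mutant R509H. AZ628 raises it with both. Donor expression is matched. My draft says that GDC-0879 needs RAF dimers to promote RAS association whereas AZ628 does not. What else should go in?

Measure how well each compound binds R509H before making either claim. This mutation can weaken binding of type I inhibitors such as GDC-0879 by roughly fivefold while sparing type II inhibitors such as AZ628. Your flat curve could therefore reflect less drug on the kinase, which matched expression cannot exclude.

1. Purify both kinase domains and label them with a europium anti-tag antibody. Using time-resolved FRET, determine the Kd of a fluorescent ATP-site tracer for each protein, then displace it with each inhibitor. Calculate Ki = IC50 / (1 + [tracer]/tracer Kd). Keep ligand depletion low, because an IC50 near the protein concentration can hide an affinity difference.

2. Run kinase-domain dimerization BRET on both proteins across your cellular doses. Type II inhibitors can still dimerize R509H, so AZ628 may be acting through dimers after all.

3. For each compound, calculate mutant-to-wild-type ratios of Ki, dimerization EC50 and KRAS association EC50, and compare unnormalized amplitudes. Wherever binding is weaker, extend dosing correspondingly beyond 3 µM, as solubility and cell health allow.

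4. Read the results together. Weaker binding confounds a lost response, and persisting dimers make a retained response inconclusive. Only with binding preserved and dimers eliminated does loss support dependence, or retention support independence. A cellular shift far larger than the binding shift remains suggestive until you confirm comparable occupancy in cells. Do not divide out the binding shift, since an isolated domain may behave differently from cellular BRAF.

5. Test whether dimer-enhancing E586K raises KRAS association without drug, and whether dimerization and association potencies correlate across additional inhibitors. Positive answers support a contribution from dimers without proving necessity.

If no mutant passes both the binding and dimerization controls, show the curves and state that the requirement is unresolved.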